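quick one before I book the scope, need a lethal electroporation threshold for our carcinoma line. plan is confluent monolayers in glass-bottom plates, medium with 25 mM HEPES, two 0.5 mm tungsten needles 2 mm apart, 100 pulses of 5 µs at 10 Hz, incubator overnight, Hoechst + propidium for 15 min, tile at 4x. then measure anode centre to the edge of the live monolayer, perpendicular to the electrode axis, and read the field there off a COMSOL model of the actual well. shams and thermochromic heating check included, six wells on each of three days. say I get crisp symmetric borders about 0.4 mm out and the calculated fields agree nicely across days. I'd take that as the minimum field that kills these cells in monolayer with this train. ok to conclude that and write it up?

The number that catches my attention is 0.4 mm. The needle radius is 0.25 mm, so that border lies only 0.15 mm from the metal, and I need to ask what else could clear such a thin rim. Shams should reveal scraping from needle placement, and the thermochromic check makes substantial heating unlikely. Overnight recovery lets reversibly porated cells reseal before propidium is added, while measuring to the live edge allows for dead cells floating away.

Gas and pH changes should be minor with 5 µs pulses totalling 0.5 ms in 25 mM HEPES.

But was the rim always this thin? Overnight, dead cells detach and survivors can spread into the gap, as in a scratch assay. Near a needle, the field falls roughly as 1/r, so a border creeping from 0.5 to 0.4 mm would inflate the threshold by about 25%. None of your checks would notice. Shams have no pulsed lesion to close, the heating check records only temperature, and COMSOL assigns a field to whatever edge it is given. An evenly advancing sheet can also look crisp, symmetric and identical on all three days.

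I would not write it up yet. Findings on this shrinkage differ between labs, so check it in your line. Pulse separate wells identically and stain at 2, 4, 8 and 24 hours, avoiding the first minutes, when cells that will reseal still admit propidium. Calculate the threshold from the largest lesion, probably at 2–4 hours unless your cells die slowly. Keep the overnight value only if the earlier lesions are no larger.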